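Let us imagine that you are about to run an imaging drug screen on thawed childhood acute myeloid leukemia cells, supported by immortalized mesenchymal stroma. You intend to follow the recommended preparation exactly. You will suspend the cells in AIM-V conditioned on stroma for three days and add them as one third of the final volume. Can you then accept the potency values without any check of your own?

You still have to look. In fresh medium, these samples can lift the stroma off the plate. Your preparation makes that markedly less common, and drug responses match where layers hold in both media, but an occasional sample still causes strong detachment. Stroma-only wells won't tell you, since they stay intact.

So inspect the cocultures before dosing and at readout for holes and dense mixed clumps. If the layer has lifted strongly, distrust the counts and potencies, and repeat with conditioned and fresh medium side by side. If it holds, accept your results.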